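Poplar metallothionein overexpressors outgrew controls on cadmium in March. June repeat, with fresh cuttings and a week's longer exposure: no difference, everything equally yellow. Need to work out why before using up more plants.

My best bet is that the June treatment was simply too severe. An extra week, plus faster transpiration in warmer, brighter weather, could have delivered enough cadmium to overwhelm a modest metallothionein advantage. Everything turning equally yellow fits that. I should first compare any June photos or heights with March at the same day of exposure. If there was an early gap that later closed, the fix is a shorter exposure or lower dose.

The next possibility is that something besides cadmium caused the yellowing, such as iron deficiency, pH drift, or hot, poorly aerated roots. Any cadmium-free plants will settle this fastest: if they yellowed too, I need to fix the growing conditions. Yellowing between the veins of young leaves suggests iron shortage, though cadmium itself causes that as well. I'll check the greenhouse temperature records, the nutrient recipe and the cadmium stock calculation, including which hydrate was weighed.

The fresh cuttings could also have been softer or less well rooted, which matching size and rooting time would fix. Lost expression or mislabelled stock is less likely, but PCR and RT-qPCR on the mother plants cost no cuttings. If I have dried tissue from both runs, measuring leaf cadmium will show whether June's plants really took up more.

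Then I'll run a small pilot on control plants only, with three each at zero, a quarter, half and the full March dose. I'll keep them near March temperatures and, if hydroponic, aerate and renew the solution twice weekly at about pH 5.5 to 5.8. The aim is a dose that roughly halves growth while leaving leaves mostly green.

The real repeat gets that dose, untreated controls and at least eight randomised, size-matched plants per line, with weekly height and SPAD readings so I can't miss a temporary advantage. If cuttings are scarce, leaf discs floated on a cadmium series offer a rough preliminary check. If expressing lines show no advantage under moderate stress, I should treat March as unconfirmed.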